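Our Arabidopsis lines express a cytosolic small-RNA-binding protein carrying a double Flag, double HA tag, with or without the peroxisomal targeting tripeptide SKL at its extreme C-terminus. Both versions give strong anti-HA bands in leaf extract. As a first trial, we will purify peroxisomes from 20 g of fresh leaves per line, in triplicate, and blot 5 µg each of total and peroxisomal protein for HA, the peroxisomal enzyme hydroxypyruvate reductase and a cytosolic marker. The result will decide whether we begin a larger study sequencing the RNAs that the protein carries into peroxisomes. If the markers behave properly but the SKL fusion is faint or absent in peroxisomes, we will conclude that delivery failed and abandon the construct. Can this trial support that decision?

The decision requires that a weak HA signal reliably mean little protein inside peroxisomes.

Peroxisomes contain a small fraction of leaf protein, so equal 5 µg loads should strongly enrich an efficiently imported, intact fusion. That expectation assumes, however, that the fusion persists after import, and the purpose of the construct raises a further question: whether little protein inside must mean little RNA delivered. It need not. A carrier that is turned over or exported could leave its cargo enclosed by the membrane. The leaf bands do not reveal where the fusion resides, and well-behaved markers would be seen in either case.

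How often carrier and cargo diverge is an empirical matter that these facts cannot answer. Experiments have shown that a double Flag, double HA fusion can bring small RNAs into plant peroxisomes efficiently and still be scarcely visible there, even when probed for its own sequence. Few fusions have been examined, and tag-promoted degradation or export remains a conjecture. That is nevertheless enough to make a negative protein result unsafe grounds for abandonment.

The decision should instead rest on cargo. RNA should be recovered from all six peroxisome preparations and tested for a species the protein is known to bind, with total RNA confirming its presence in both lines. A larger protein load for the HA blot may help reveal the fusion. SKL-dependent accumulation of the RNA, with comparable marker recovery, should trigger the sequencing study even if that blot stays blank.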